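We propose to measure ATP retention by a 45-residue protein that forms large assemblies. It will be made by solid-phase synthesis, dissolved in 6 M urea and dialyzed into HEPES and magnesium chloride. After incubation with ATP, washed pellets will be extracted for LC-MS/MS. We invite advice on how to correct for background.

The proposal will attribute all extracted nucleotide to the incubation. That exaggerates binding if the material has a second source of nucleotide, and the urea step brings one to mind. Protein purified this way from E. coli can still hold ATP and ADP, probably acquired in the cell, so it needs a control extracted without added ATP.

Such carryover requires an earlier encounter with nucleotide, however. This chain is built chemically, and neither its synthesis nor its buffers supply any. An ordinary ATP-only blank is appropriate. Take it through identical spins and washes, extract in 80% methanol with labeled standards, subtract it, and express the remainder per recovered monomer.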